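A result can be perfectly repeatable and still owe much to a choice that every repeat shares.

Take neuroscientists asking which layer of an artificial network best resembles a brain region's response to sounds. New listeners give much the same answer. But switch from a measure that reweights the network's features to one that doesn't, and a different layer often wins.

Or take ecologists inferring from seawater RNA whether plankton feed or photosynthesise. They identify the RNA using a reference database, and changing that database can erase a seasonal switch, probably because missing references look like silent genes. Resampling the reads gives no warning.

In both fields, the checks leave the influential choice untouched. Now let's try some chemistry.

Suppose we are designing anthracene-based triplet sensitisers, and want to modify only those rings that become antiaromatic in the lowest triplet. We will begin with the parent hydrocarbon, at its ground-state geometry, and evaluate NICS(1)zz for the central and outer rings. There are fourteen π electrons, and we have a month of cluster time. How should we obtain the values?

Our counterpart of the measure or database is the electronic-structure method. Tightening convergence is like recruiting more listeners, and the ring label is the verdict that may move.

The analogies can't tell you which way. It happens that in small acenes UB3LYP-GIAO overstates triplet antiaromaticity by roughly 10–30 ppm against full π-space CASSCF, even with negligible spin contamination. The cause is unsettled. It makes anthracene's nonaromatic outer rings look antiaromatic, so we would choose the wrong targets.

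Unlike the neuroscientists, we have a preferred reference, though it omits dynamic correlation. Run state-optimised CASSCF-GIAO with fourteen electrons in fourteen orbitals and 6-311G(d), and count rings within a few ppm of zero as nonaromatic. For derivatives too big for that, compare UB3LYP with UHF, which usually errs oppositely, and target only rings that both call antiaromatic.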